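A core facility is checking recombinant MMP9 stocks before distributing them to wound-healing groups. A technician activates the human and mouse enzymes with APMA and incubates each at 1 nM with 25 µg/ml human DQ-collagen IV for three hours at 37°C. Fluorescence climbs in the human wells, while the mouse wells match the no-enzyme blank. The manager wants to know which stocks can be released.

**1. Should the mouse stock be rejected?**

Not yet. Active mouse MMP9 reportedly leaves human collagen IV without detectable digestion at this concentration, although human MMP9 cleaves it.

**2. How should the stocks be judged?**

Read 0.25 nM human and 1 nM mouse enzyme on 25 µg/ml DQ-gelatin for 30 minutes. Compare (sample slope − blank slope) / enzyme concentration wherever dilutions give proportional rates.

**3. Evidence for this difference is thin, so what would confirm it here?**

Mouse activity on gelatin would confirm a pairing-specific failure. Another flat trace would implicate activation or quality.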